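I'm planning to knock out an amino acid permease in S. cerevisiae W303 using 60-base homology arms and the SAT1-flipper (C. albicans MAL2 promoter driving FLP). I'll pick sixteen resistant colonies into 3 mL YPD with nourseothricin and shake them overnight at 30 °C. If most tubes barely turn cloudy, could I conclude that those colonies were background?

Best answer: Your test depends on a disabled activity being truly absent. Disabling often just weakens it. A plant receptor redesigned for a synthetic chemical, for example, still answers to high doses of its original hormone, probably through leftover affinity.

For you the leftover is FLP expression, which glucose doesn't reliably prevent in S. cerevisiae. It probably keeps removing the resistance gene. Whatever the mechanism, correct clones grow poorly in nourseothricin broth, so thin cultures can't identify background, and you could throw away real knockouts.

Use selective agar, on which correct clones do grow. Restreak on YPD with 10 or 75 µg/mL nourseothricin, picking a concentration that stops your parent strain. Patch single colonies onto the same medium for a day or two, scrape into water for DNA, and judge each clone by PCR across both junctions.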